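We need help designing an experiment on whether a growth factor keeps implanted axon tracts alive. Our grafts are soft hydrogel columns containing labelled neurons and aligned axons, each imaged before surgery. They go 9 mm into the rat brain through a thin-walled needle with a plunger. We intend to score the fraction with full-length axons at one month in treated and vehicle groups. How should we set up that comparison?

Most people would lower an open needle, retract it over a fixed plunger, and count every short tract as degenerated. But brain entering the bore on the way in can compact the graft, so your score would mix surgical damage with the loss you hope to treat.

Secure delivery first. Heat-seal snug polymer tubing, trim the seal to 0.5 mm, and slit it three times lengthwise. Leave tubing to grasp above the skull and free shaft for sliding. Adjust it in gel until it enters closed and opens easily. Sheath the loaded needle aseptically, open the dura, reach depth, and secure the needle. Tug the sheath up to break the seal, then remove both while a separate arm holds the plunger.

This rests on slight, qualitative evidence, so examine a few brains immediately. In immunolabelled, cleared 2 mm slabs, cell zones and axon span should match your preoperative images.

Then randomise, sheath both groups because the track is wider, and score blind. Provisionally size the groups assuming only about half of controls keep full-length axons.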